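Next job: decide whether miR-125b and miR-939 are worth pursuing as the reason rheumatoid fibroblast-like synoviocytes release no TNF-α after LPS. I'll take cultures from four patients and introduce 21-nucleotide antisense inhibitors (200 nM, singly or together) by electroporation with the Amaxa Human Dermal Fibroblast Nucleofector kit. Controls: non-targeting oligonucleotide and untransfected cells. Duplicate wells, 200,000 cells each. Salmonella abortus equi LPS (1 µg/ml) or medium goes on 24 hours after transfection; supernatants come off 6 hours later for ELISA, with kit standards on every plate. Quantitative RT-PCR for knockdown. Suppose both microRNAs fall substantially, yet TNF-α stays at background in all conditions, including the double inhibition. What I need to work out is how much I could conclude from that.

Let's write down the prediction: if these microRNAs are what holds TNF-α back, relieving them should let some out after LPS. What else could keep the readout flat?

Electroporation could kill the cells or blunt their response. But to hide a worthwhile release in all four cultures, that damage would have to be severe. Synoviocytes are robust fibroblasts, the kit suits that cell type, and we allow a day's recovery before a strong stimulus. Partial losses would shrink a signal, but are unlikely to erase it. Our untransfected cells can't settle this through TNF-α, since they release none anyway, so we can look at attachment and measure IL-6 in the same supernatants. Similar induction across the groups would close the question.

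We should also ask whether the knockdown is functional. Antisense carried into the RNA preparation can interfere with RT-PCR and exaggerate the fall. Still, 200 nM delivered by nucleofection should give substantial inhibition, and we would need nearly full repression to survive it to see nothing at all. A responsive reporter would confirm this if we wanted a firmer negative.

Six hours is ample for an ordinary TNF-α response, and the standards show that the ELISA works. So we can conclude that inhibiting miR-125b and miR-939, singly or together, is not sufficient to restore detectable release under these conditions. They could still contribute alongside another block in transcription, message stability or secretion, but with IL-6 induction intact we should stop pursuing them as the main explanation.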